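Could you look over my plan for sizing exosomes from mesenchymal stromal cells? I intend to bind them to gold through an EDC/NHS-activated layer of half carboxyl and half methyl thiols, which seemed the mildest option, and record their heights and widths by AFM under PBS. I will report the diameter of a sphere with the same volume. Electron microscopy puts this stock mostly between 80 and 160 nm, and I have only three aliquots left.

Spend your first aliquot on mica coated with 0.01% poly-L-lysine followed by 0.2% glutaraldehyde, giving each 30 minutes and a PBS rinse. Expect better capture and taller exosomes there. Your proposed layer probably drags membranes down and could yield diameters around half the real ones. Equal-volume spheres account for flattening, but cannot account for vesicles that ruptured or never bound. This advice rests on little evidence, so confirm that your distribution covers roughly 80–160 nm. If its upper end is absent, test another coating, however round the remaining particles look.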